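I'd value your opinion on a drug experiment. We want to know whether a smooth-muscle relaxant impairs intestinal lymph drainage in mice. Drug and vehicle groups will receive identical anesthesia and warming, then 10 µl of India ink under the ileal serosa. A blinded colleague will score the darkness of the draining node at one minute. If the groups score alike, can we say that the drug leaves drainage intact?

Anesthesia can alter lymph flow, but both groups receive the same regimen, so it is not my main concern.

Your conclusion would rest on two readings being equal, without evidence that the reading can change. When an indicator never reaches the place where it is measured, every group sits at the floor of the scale, and no treatment can push it lower.

India ink puts you in that position. It forms a deposit in the mouse intestinal subserosa without visibly draining, so even vehicle-treated nodes will be pale. You could clear a drug that stops flow entirely.

Black inks differ here, perhaps through aggregation or their binders, although nobody has established why. Graphite also fails to drain, but Chinese calligraphy ink stays local and arrives at the node within seconds. Avoid 2% Evans blue or Chicago blue, which spread too far to represent one segment and its node.

Try AMI calligraphy ink, undiluted, in untreated mice first. A 10 µl injection should leave a compact pocket and darken a lymphatic and node within a minute. If good pockets produce nothing, change the ink. Once it passes, use that bottle for both groups, and film from before the injection so that you can compare arrival times as well as darkness.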